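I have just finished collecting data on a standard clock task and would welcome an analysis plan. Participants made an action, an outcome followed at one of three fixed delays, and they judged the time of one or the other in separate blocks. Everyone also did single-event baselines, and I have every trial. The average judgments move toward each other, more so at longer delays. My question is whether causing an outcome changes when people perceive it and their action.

Fit each participant's individual trials with a model that lets them sometimes report the wrong event. Such slips, at rate p, move both means inward by about p times the delay. They can produce your growing effect, even in separate blocks.

Put the untrimmed reports on an axis starting at the action. Build normal densities fA and fO from personal baseline means and variances, offsetting fO by the delay. Estimate one p by maximizing the likelihood of (1 − p)fA + p·fO for action judgments and (1 − p)fO + p·fA for outcome judgments.

Set this against a null with p = 0 and causal-inference models with a free causal prior. These compute the probability q that simulated signals are linked, then either report precision-weighted, integrated times with probability q or blend integrated and raw times by q.

Rank the models by AIC, calling differences below roughly 2.5 ties, and confirm recovery by simulating your design. Decide now to present results both including and excluding people best described by slips, alongside p and model counts. Those people may still have some binding.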